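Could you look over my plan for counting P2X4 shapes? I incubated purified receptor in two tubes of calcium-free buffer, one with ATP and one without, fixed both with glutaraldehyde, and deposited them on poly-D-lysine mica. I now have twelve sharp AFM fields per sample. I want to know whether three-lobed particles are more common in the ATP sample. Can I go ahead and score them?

Yes, score the images you have. Polylysine is a concern when a receptor must respond while attached to it, because the coating may restrain subunits or sequester ATP. Your receptors met ATP in solution and were fixed before they touched the surface, so the coating only had to hold them still.

Hide the sample labels, set one rule for calling a particle three-lobed, and apply it to every isolated particle without imposing symmetry. For each sample, divide the lobed count by the total scored. Compare those fractions and report them as fixed endpoints.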